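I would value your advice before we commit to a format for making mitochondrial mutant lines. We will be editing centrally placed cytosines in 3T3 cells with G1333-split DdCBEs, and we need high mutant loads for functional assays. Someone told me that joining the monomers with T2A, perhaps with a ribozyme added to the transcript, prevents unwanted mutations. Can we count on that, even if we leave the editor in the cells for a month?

The usual two-plasmid transfection expresses so strongly that stray mitochondrial editing reaches several to fifteen times background. T2A or a 3′K19 hammerhead ribozyme reliably brings the mean near background in transient transfections, while costing two- to threefold on target. A month of stable expression usually restores high editing, but with T2A alone, certain editors keep raised off-targets. Adding the ribozyme keeps them minimal, though editing sometimes falls short. Use both, with G1333-C on the TALE opposite the cytosine's strand, then resequence the whole mitochondrial genome and keep lines that are highly edited and clean site by site.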